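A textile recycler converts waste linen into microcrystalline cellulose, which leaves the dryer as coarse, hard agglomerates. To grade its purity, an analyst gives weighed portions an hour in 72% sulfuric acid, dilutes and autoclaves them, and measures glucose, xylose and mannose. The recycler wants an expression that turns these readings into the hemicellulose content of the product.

Most people would divide hemicellulose by total recovered sugars. But suppose hemicellulose H dissolves fully while only a fraction f of cellulose C does. That ratio becomes H/(H + fC), which overstates hemicellulose.

Instead, divide recovery-corrected anhydrosugars by weighed dry mass, exposing the missing (1 − f)C. To raise f, ball-mill and swell for four hours at room temperature. Support for that duration is thin, so run one hour alongside. More glucose with unchanged xylose and mannose shows that f was below one. Report any remaining deficit, which may be several percent.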